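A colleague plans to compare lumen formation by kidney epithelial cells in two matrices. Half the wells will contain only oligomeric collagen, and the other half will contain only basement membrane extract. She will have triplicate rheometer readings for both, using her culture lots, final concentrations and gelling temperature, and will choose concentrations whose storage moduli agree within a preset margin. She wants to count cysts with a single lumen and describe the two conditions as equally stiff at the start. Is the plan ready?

Matching two pure gels falls short when they are then mixed and the mixtures are assumed to share their stiffness. Dilute pig skin oligomeric collagen, for example, gives softer gels when half or three quarters of its volume is replaced by equally stiff Matrigel. The cause remains open, and a design containing such mixtures needs a storage modulus for each one.

In this plan, however, each well holds a single material. The two gels on the rheometer are the same two that the cells will meet, so neither dilutes the other or alters its assembly. Measuring intermediate ratios would describe gels that she will never use.

Her ordinary approach is therefore right. She should confirm that the two readings agree within her margin, cast the cultures under those same conditions and score lumens at the same time in both groups. The matrices still differ in structure as well as ligands, so her conclusion should concern matrix type. She can proceed as planned and report the starting storage moduli as matched.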